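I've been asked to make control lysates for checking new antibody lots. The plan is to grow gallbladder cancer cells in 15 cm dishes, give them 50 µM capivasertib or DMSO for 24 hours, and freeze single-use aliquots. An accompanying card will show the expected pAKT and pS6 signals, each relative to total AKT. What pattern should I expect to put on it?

Both numbers would rest on one baseline, and that baseline goes through the treatment too. Any change in it would be credited to the things being compared with it. I remember this from collagen, where chemical glycation shortens the fibrils' resting repeat. Their percentage stretch then looks larger, although they may reach no greater spacing than untreated ones.

Here the baseline is the drug's own target. With less total AKT, my card would overstate a pAKT rise and understate the pS6 fall. Someone seeing unequal AKT bands might also throw out a perfectly good pair of lysates.

And less AKT is a real prospect, because a day at this concentration can deplete it in gallbladder cells. There is no standard size for the drop, so I'll make about three independent pilot preparations and express every band against actin, relative to DMSO. They will also decide the pAKT entry, where I expect an increase but know that decreases occur in some settings. The card will read: "Accept if actin is even and pS6 is reduced, confirmed by pGSK3β. Total AKT may be lower in the treated lysate, but need not be."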